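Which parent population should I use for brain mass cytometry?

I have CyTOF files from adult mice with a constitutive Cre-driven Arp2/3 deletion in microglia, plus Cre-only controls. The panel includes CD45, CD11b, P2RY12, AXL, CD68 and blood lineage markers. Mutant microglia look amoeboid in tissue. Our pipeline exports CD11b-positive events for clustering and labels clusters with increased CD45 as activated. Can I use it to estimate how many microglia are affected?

Change the export to all live, single CD45-positive cells. Microglia that develop without Arp2/3 can divide into CD11b-high and much dimmer populations while both stay CD45-low. Metal-tagged antibodies read the same proteins as fluorescent ones, so your pipeline could remove the most changed cells and then label the remainder as resting.

Set aside cells bearing CD3, CD19, Ly6C or Ly6G. Plot the rest across the full CD11b range, ideally using an aliquot stained without anti-CD11b to establish background. Avoid making P2RY12 an entry requirement, as it can drop too.

Where two groups appear at low CD45, calculate the dim count divided by the combined count for each animal. Report CD45, CD11b, AXL and CD68 within each group. The CD11b-high cells may also be reactive, so the dim fraction does not count every affected cell.

This pattern has not been established widely, and a small CD45 increase remains possible. Measure that directly, and check CD11b loss in sections against a validated independent marker. Percentages may differ because the assays differ in sensitivity.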